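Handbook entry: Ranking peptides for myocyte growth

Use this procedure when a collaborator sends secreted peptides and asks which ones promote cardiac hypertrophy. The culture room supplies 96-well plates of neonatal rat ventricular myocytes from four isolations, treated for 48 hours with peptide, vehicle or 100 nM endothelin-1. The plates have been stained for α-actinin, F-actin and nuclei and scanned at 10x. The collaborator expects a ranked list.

1. Confirm the cell source, because it determines the readout. In cardiomyocytes made from human induced pluripotent stem cells, images can miss severalfold rises in NPPA or NPPB mRNA, so negative calls require quantitative PCR. These plates hold neonatal rat cells, whose fiber area follows hypertrophic gene expression. Score the images as usual.
2. Count nuclei and set aside wells with marked cell loss, since injury changes cell shape.
3. Measure α-actinin and F-actin fiber area per cell, keeping segmentation settings fixed so that wells are comparable. Whole-cell area can be less sensitive.
4. Divide each value by the vehicle mean on its plate to allow for staining differences.
5. Check that endothelin-1 clearly raises fiber area, typically by around half. A plate that cannot respond gives meaningless negatives.
6. Average replicate wells within each isolation, because they are not independent, and calculate confidence intervals across the four isolations.
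7. Rank the peptides by fold change and send the list. Mark any with wide intervals for repetition, since their positions are uncertain.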